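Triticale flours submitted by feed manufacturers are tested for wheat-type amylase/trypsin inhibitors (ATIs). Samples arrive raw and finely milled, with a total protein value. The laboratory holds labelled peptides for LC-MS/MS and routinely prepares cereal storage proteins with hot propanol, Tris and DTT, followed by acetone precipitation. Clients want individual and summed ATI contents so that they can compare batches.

1. Begin with 50 mM ammonium bicarbonate, pH 7.8, extracting 50 mg of flour with two 0.5 mL portions for 30 minutes each at room temperature. ATIs are salt-soluble. In wheat, our storage protein routine can be expected to give less 0.19, 0.53 and WASI and no extra CM protein, despite its high overall yield.
2. Run representative batches by both routes in replicate, and compare every ATI. Evidence for wheat is mixed and may not transfer to triticale. Some barley ATIs actually extract better in alcohol or urea.
3. Vacuum-dry the pooled supernatants, then redissolve in equal volumes of Tris (pH 8.5) and 1-propanol. Add labelled peptides to correct ion suppression, remembering that they cannot correct extraction losses.
4. Reduce and alkylate to open the proteins, then dry and digest overnight with trypsin.
5. Review peptide specificity manually, because rye-derived relatives may share peptides.
6. Report mg/g as whole-extract nanomoles times kDa divided by milligrams of flour, and also per total protein. Use one extraction for all batches so that they remain comparable.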